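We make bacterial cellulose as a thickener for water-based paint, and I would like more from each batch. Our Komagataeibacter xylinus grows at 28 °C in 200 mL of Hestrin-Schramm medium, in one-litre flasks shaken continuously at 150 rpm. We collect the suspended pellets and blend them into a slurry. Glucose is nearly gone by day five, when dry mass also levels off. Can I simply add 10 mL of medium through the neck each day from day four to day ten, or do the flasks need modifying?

You can feed the flasks as they are. Extra hardware matters when someone wants one thick slab from a static culture. There, medium added on top can submerge the floating pellicle, leaving successive sheets unbonded, so the first pellicle is grown into fixed mesh with openings around 1 mm. Your continuously shaken cultures make suspended pellets, so there is no surface pellicle to hold in place.

Run an ordinary fed-batch comparison.

1. Start replicate fed and unfed flasks from the same inoculum, keeping your present temperature and shaking speed.
2. Add 10 mL of sterile medium to each fed flask on days four through ten. Seven additions bring the volume to about 270 mL, less samples and evaporation.
3. Follow glucose and pH, since acid accumulation can also limit production.
4. Harvest both groups on day eleven, wash the pellets free of cells and medium, and dry them to constant mass.
5. Compare grams of cellulose per flask and per gram of glucose supplied. Concentration alone would understate any gain, because feeding increases the volume.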